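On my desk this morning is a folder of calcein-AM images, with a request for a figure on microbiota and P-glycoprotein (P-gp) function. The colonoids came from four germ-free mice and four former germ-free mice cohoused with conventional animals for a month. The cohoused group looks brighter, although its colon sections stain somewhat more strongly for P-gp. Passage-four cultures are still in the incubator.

My first impulse was to write "reduced efflux," but the staining and brightness needn't conflict. Acquiring microbes can drive carboxylesterases up steeply alongside P-gp, and faster dye cleavage could outweigh extra pumping. If these colonoids are apical-in, whatever they pump also stays in the middle. I can't tell up from down with this folder.

The esterase idea is only a hypothesis, and those sections aren't passage-four cells. I'll check both expression levels in the cultures, stain for polarity, and time initial calcein-AM hydrolysis in equal amounts of lysate protein. Dividing brightness by that rate wouldn't rescue the figure, since cleavage competes with export and leakage.

What I need is rhodamine 123 transport across sealed insert monolayers, mouse by mouse, with and without tariquidar. I'll divide each linear rate by area and starting donor concentration, take basolateral-to-apical over apical-to-basolateral, and compare the inhibitor-sensitive part. If monolayers fail, I'll image inhibitor-sensitive rhodamine accumulation in lumen relative to epithelium.

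Meanwhile, my caption will read, "Colonoids from cohoused mice were brighter; this measurement cannot distinguish hydrolysis from efflux."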